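**Handout: interpreting a negative**

Cells enter an experiment already shaped by their recent past.

Peroxide can link the protein p53 into complexes, but these barely appear in cells grown in high glucose, probably because glucose fuels their removal. Switching to buffer during the exposure does not bring them back.

Glucocorticoids make purified adult rat insulin-producing cells divide if dosing starts early. After about a week in serum-free culture, the cells remain alive but no longer respond, for unknown reasons. In both cases, history conceals a real effect.

**Exercise**

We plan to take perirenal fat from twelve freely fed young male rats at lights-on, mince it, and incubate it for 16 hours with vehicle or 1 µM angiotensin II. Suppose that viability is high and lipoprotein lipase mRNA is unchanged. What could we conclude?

**Solution**

Collection hour corresponds to the earlier glucose or the days in culture, and hormone to the peroxide or steroid. Neither viability nor replication excludes an unresponsive starting state, so we could not call angiotensin II inactive.

Indeed, feeding does not make this fat responsive at lights-on or mid-dark. Suppression appears with collection six or twelve hours after lights-on, probably owing to higher levels of the relay protein phospholipase C β4. Repeat at six hours, with food available throughout, alongside a lights-on group. Compare each rat's treated-to-vehicle change between groups. Suppression confined to the later group would attribute the negative to timing.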